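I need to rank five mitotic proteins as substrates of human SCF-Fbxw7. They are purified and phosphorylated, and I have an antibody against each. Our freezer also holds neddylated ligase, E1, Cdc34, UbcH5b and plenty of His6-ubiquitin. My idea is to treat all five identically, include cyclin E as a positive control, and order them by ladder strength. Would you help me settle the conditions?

The most important change is to obtain untagged ubiquitin. With your His6 stock, a good substrate could land at the bottom while cyclin E looks perfect, because the tag's effect can differ between substrates. Its frequency and size are not established, so you cannot correct for it afterward.

1. Assemble reactions at 30°C with 75 µM untagged ubiquitin, 0.2 µM candidate, 50 nM neddylated SCF, 170 nM E1, 0.25 µM E2 and 5 mM Mg-ATP. Test the two E2s separately, and include tubes lacking ligase.
2. Quench samples in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes, then probe for each candidate.
3. Measure the unmodified band, U, below saturation. The fraction converted is 1 − U(t)/U(0).
4. For each E2, order the candidates by initial ligase-dependent conversion rate. Ladder strength partly reflects the antibody, so it cannot give you the order.

If you want to use up the His6 stock later, first show that it matches untagged ubiquitin on every candidate. The same requirement applies to Flag-ubiquitin.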